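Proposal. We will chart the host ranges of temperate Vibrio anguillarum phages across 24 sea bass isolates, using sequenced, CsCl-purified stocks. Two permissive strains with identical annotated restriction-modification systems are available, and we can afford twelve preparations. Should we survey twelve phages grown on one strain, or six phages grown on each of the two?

Review. Soluble inhibitors are the usual objection to spot tests, but your gradients address them. My concern is that the larger survey tests material from only one background. Whatever that background imposes can persist into the measurement and look intrinsic. Thus p53 can seem resistant to oxidation in cells grown in abundant glucose, even when they meet the peroxide in plain buffer.

Here the background is the propagation strain. If yours tends to yield narrow stocks, you could underrate many of the twelve and have no way to notice.

I recommend the same six phages on both strains. Spot-test range can differ severalfold with the producing host, possibly because of DNA methylation, so one narrow stock predicts little about another, even when sequence, purity and defence annotations agree. Test each pair side by side at equal titre in triplicate. Report both ranges and their Dice similarity, which is twice the number of shared isolates divided by the sum of the two stocks' counts.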